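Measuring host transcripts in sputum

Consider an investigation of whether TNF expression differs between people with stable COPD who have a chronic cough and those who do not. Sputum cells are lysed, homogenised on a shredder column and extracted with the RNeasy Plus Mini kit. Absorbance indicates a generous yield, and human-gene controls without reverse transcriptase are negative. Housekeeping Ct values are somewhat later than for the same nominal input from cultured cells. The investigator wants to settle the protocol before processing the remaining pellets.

Such readings can arise when part of the measured nucleic acid is bacterial DNA. Sputum carries bacteria that probably remain whole during chemical lysis, and the gDNA eliminator column cannot capture DNA enclosed in cells. The contaminant absorbs ultraviolet light but gives no signal with human primers, so less RNA enters each reaction than intended. Digesting it away may require several rounds of DNase, at the expense of RNA integrity.

The remedy is mechanical disruption ahead of the column. About one million cells are vortexed for 5 minutes in 350–600 µL of Buffer RLT Plus with mixed 0.5 and 1.0 mm ceramic beads. After 1 minute at 12,000 × g, the supernatant is passed through the eliminator, and RNA is purified from the flow-through without DNase.

This can make bacterial DNA undetectable by endpoint PCR, although experience is limited. Laboratories should compare split samples with and without beads, using universal bacterial primers, no reverse transcription and a no-template control. Bacterial RNA persists, so RNA integrity numbers remain an unreliable guide to the human transcripts.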